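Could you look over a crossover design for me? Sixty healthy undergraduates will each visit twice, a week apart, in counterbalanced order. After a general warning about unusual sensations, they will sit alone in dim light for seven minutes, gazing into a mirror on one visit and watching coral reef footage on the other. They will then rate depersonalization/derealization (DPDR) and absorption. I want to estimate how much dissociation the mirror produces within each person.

Replace the reef footage with a factual article, perhaps on the history of fresco painting. Under your conditions, nature video raises DPDR in people with average or high trait dissociation, and it raises absorption at all trait levels. A crossover removes stable differences between people, but you would still subtract one rise from another and could miss the mirror's effect. Reading produces no detectable DPDR rise.

Collect trait dissociation scores on a separate day before the first visit, so that neither task colors them. Match the room, lighting and seven minutes across visits. At each visit, rate DPDR and absorption separately, both before and after the task. For each outcome, calculate:

Mirror effect = (after − before, mirror visit) − (after − before, reading visit).

Also examine the reading visit's own change by trait level, with enough people at each level. Reading still raises absorption in average and high dissociators, so that contrast means absorption beyond what reading produces. Pilot all three tasks in your room, and use the article unless the footage clearly leaves DPDR near baseline while the mirror raises it.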